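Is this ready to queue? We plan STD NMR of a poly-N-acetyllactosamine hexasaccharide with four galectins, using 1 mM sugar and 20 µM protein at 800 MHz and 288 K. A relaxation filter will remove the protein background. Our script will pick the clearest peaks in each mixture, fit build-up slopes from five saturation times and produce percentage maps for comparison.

I'd hold it briefly, because your script admits only candidates that pass a test unrelated to your question. Whenever detection has a condition of its own, real positives that fail it look like blanks. Some enzymes that activate amino acids appear dead in an isotope-exchange assay, probably because it needs the reaction to reverse and they hardly do so.

Your condition is peak clarity, and binding itself can destroy it. Even at your 50-fold excess, a central contact residue can broaden enough to give no STD, probably through exchange between its free and bound forms. The filter would weaken it further, the script would skip it, and the map would drift towards whatever stayed sharp. Similar galectins could then seem to prefer different residues.

Add a free-sugar spectrum in the same buffer at 800 MHz and 288 K, and an unfiltered off-resonance spectrum for each galectin. Before picking peaks, compare the width and height of every assigned signal. Those already broad without protein are undetermined. Run the script on proteins that cause no marked selective broadening. For any that broadens particular protons severely, label those protons as probably involved, with unmeasurable STD, and present them with the surviving STD signals in a qualitative picture.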